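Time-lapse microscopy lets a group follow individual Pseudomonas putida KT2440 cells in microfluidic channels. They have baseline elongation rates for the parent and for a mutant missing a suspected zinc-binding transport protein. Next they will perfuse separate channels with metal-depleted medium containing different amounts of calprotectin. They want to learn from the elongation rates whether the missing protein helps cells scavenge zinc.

Start with one cell. To keep growing at rate r while maintaining a metal content q, it must import that metal at a rate of r × q. Each essential metal therefore sets a ceiling on growth, equal to its import rate divided by the required content. The microscope records roughly the lowest ceiling.

The mutation should lower the zinc ceiling. Calprotectin, however, also lowers the manganese ceiling, which both strains share. In medium depleted of both metals, that shared ceiling may be the lowest, leaving parent and mutant elongating equally slowly.

The remedy is to lift it in every channel of the main series. Calculate manganese-binding capacity in µM as calprotectin in µg/mL divided by 24. A highest dose of 360 µg/mL binds 15 µM, so perfuse 25 µM MnCl₂ throughout and add no zinc. Supply magnesium, iron and about 0.7 mM calcium.

Express each rate relative to the same strain in that medium without calprotectin. An uptake mutant should slow at lower doses and recover with zinc or complementation. Findings elsewhere are mixed, so test on a pilot chip that both strains tolerate this manganese level and grow on residual zinc.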